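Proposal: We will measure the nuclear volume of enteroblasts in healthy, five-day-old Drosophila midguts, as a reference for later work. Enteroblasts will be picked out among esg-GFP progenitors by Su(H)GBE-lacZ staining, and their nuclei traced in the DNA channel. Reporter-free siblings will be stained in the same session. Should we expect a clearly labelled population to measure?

Review: Nonspecific antibody staining is the obvious concern in gut tissue, but your reporter-free siblings will expose it.

I also considered your use of one standard readout to sort cells into positive and negative. Such sorting misleads when a population of interest responds too weakly to register, because a little activity then passes for none. This happens to midgut stem cells, whose low Notch activity is missed by Su(H)GBE-lacZ and detected by E(spl)mβ-lacZ.

That error needs a weak responder among the cells being measured, and you are measuring only enteroblasts, which activate this reporter strongly. The darkness of the stem cells helps you to exclude them. Expect bright enteroblasts beside progenitors that remain at background. Keep Su(H)GBE-lacZ, select the cells positive for both GFP and β-galactosidase, and trace their nuclei as proposed.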